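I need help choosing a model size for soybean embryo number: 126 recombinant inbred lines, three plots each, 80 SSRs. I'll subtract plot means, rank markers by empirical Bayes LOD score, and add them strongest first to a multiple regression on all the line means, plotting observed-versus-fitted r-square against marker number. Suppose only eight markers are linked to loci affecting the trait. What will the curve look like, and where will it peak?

Choosing model size from an accuracy peak relies on scoring lines that played no part in fitting. Here the same 126 means rank the markers, fit the regression and score it. Least squares can always give a new marker a zero coefficient, so r-square cannot fall, whatever the ranking.

That optimism is small when observations greatly outnumber predictors, but this population lacks that property. Even 80 useless markers would give an expected r-square of about 80/125, or 0.64. As a rough illustration, if eight markers explained 0.50, the other 72 would lift it to about 0.8. Linkage among markers in inbred lines may blur the bend, but cannot create a decline.

The curve will therefore rise steeply over the first few markers, keep climbing more slowly, and reach its maximum at 80. There may be an elbow near eight, but there will be no peak there.

To choose the size, cross-validate by line, keeping each line's three plots together and repeating the LOD ranking within every training set. Held-out accuracy should peak broadly, possibly below eight markers if some effects are weak. Take the smallest model within one standard error of the best.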